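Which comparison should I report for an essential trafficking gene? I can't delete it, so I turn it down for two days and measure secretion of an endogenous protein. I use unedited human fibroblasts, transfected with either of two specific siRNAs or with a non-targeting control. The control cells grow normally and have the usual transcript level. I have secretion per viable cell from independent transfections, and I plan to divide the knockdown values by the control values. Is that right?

Yes, use that ratio. Comparing a gene's on and off states can understate its role when you have replaced its promoter, because the on state may already be defective despite normal growth and transcript level. Such cells need checking against wild type and a native-promoter add-back. Your fibroblasts are unedited, however, so the controls retain both alleles under their own regulation. Divide knockdown by control within each transfection, and report the ratio and its confidence interval for each siRNA. Describe it as the effect of the depletion you achieved.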